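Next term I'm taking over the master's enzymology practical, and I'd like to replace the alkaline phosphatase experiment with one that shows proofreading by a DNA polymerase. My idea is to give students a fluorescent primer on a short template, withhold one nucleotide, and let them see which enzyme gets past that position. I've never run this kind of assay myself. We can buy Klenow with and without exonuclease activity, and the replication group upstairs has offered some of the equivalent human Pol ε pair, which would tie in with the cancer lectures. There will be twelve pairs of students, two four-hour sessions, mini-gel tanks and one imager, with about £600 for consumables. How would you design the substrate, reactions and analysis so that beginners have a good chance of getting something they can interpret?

I'd use the Klenow pair for the class, since it's cheap and robust, and run Pol ε yourself as a demonstration for the cancer link. Wild type should mostly stall, while exo-minus keeps its mistakes and reads through.

Order a purified 20-nucleotide primer with a 5′ FAM label, if your imager supports it, and a 35 to 40 nucleotide template. Omit dATP, and put a single template T about six bases beyond the primer, avoiding repeats, so stalled product separates from unused primer. Anneal it beforehand with 1.5-fold excess template.

Start your pilot with 100 nM DNA, 10 nM enzyme and 50 µM of each remaining dNTP in the supplier's buffer at 37°C. Try 10 and 200 µM too, because too little stalls both enzymes and too much pushes both through. Use fresh individual dNTPs, as traces of dATP erase the difference, and reserve the successful batches for class.

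For Pol ε, use the same substrate in large excess with 200 µM of each remaining dNTP. Avoid switching to a minus-dGTP design, because wild-type Pol ε can read through a template C about as well as exo-minus. That may not hold in every setup, so check that your substrate separates the pair before class.

In session one, each pair runs both enzymes without dATP, sampling at 2, 10 and 30 minutes, plus a complete reaction for each and a no-enzyme control, making nine lanes. Provide master mixes, keep pipetting above 2 µl, and have them quench into equal volumes of formamide and EDTA before freezing. Use orange G, since the usual blue dyes can obscure bands.

In session two, they heat samples at 95°C for five minutes, flush the wells and run 15% TBE-urea gels, staggering starts for the imager. In Fiji, they divide signal beyond the stall by signal at and beyond it, then plot against time and pool results. Ask why this isn't an error rate, and why wild type may shorten the primer.

Allow roughly £150 each for oligos and enzymes, £200 for gels and £100 for the rest, checking local prices. Keep spare samples and a pilot image for failed runs. If the contrast stays weak, use a terminally mismatched primer with all four dNTPs, which wild type should correct and extend faster.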